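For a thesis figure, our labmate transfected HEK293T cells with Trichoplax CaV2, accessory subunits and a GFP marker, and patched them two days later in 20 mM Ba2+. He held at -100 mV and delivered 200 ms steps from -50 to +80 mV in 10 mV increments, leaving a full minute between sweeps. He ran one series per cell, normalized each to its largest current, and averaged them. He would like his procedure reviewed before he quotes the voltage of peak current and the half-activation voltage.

He needs to record these curves again with a 50 ms step to -200 mV placed directly before each depolarization. Ba2+ current through Trichoplax CaV2 diminishes with successive pulses, and a minute at -100 mV does not protect it. Because his voltages rose in order, each higher voltage was tested on a more depleted current. Both numbers he wants are therefore probably too negative.

A single series per cell hides the problem, since the curve can still look smooth. Normalizing and averaging preserve the distortion because every cell received the same order.

The replacement experiment should go as follows.

1. Build a sweep that records a short stretch at -100 mV, spends 50 ms at -200 mV, and moves to the test potential with no gap.
2. Keep the 200 ms test duration, provided that the current reaches its peak, and finish back at -100 mV.
3. Allow 30 s between sweeps. Recovery from prolonged inactivation has a component near 40 s, so go faster only after confirming that repeated responses match.
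4. Validate the waveform using trains of +10 mV steps with the prepulse on and off, plotting each peak against its place in the train. The Ba2+ train should become flat with it on. Do the same in Ca2+, where it should make no difference.
5. Collect the -50 to +80 mV series, rejecting recordings in which the strong hyperpolarization makes the seal leaky.
6. Read off the peak voltage, convert currents with G = I/(V - Vrev), where Vrev is the apparent reversal potential, and fit a Boltzmann function for half-activation.

He can expect a peak around 0 mV and half-activation around -10 mV. Any continuing decline probably has a separate cause. The thesis should state the prepulse settings and acknowledge that they work by an unknown mechanism and have not been shown to be ideal.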